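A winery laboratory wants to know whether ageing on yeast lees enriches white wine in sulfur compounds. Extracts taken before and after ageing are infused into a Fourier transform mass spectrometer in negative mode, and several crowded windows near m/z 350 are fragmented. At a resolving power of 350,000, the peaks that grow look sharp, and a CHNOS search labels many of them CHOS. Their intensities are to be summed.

The sum is meaningful only if those signals belong to sulfur compounds. Yeast also releases phosphorylated metabolites, and compositions closer than about 1 mDa (350/350,000 Da) appear as one peak. A search without phosphorus cannot report them, while a subformula filter removes the fragments that might.

Let the fragments challenge the labels first. Recalibrate, keeping products that have no formula, and calculate Δm = precursor m/z − product m/z for all singly charged pairs in each window. Starting at ±0.2 mDa, search a wide negative-ion loss library that includes phosphorus and halogen entries, such as HPO₃ (79.9663 Da), HCl (35.9767 Da) and HF (20.0062 Da). Tally compatible and incompatible matches separately for each precursor, and estimate chance matching with decoys.

When incompatible losses recur above chance, reassign with the implicated elements and report that intensity separately as uncertain, even if sulfur losses also appear. The approach rests on limited work with terrestrial organic matter, so check flagged wine peaks at higher resolution. A peak that hardly fragments remains untested.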